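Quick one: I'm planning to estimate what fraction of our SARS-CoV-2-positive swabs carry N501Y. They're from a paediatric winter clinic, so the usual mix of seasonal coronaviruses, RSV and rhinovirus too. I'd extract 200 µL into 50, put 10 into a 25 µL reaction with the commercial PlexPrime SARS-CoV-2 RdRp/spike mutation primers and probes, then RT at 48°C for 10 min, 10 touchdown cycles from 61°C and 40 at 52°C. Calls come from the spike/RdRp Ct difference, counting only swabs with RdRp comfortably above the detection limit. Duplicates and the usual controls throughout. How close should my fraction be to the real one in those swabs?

Let's begin with what makes the light. We get fluorescence when primers amplify a target and the probe system recognises the resulting sequence. For another virus to fool us, it has to pass both steps.

Could the winter viruses do that? RSV and rhinovirus have no comparable target. Seasonal coronaviruses have a related RdRp, but differ substantially in nucleotide sequence, and their spike genes are very different around this site. The 52°C cycles sound permissive, but the touchdown favours matched templates first, and stray products would still need to trigger detection. To shift our fraction, a co-infecting virus would have to amplify nearly as efficiently as the intended target, which is very unlikely.

Now suppose N501Y is absent. We would see good RdRp amplification with either no mutant signal or a much later one from mispriming on wild-type spike. The Ct difference separates that from a true positive, and excluding weak swabs keeps us from calling a dropout wild type.

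What could hide a real N501Y? Neighbouring substitutions under the primer could delay it, as is possible with Omicron's crowded changes in this region. That matters only if the kit version doesn't cover our circulating lineages, which we can check in its documentation.

So with a lineage-appropriate kit and its validated cutoff, we should land very close to the true fraction in the qualifying swabs, roughly within a few percentage points and quite possibly with no miscalls. The other respiratory viruses should not materially move it.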